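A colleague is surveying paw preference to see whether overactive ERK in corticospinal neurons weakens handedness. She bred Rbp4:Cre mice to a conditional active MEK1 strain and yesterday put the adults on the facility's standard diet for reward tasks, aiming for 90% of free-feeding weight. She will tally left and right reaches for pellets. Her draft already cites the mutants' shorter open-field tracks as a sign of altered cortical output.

Dieting to 90% is routine for reaching tasks, but it can be lethal in this cross. Rbp4:Cre turns on MEK1 in the liver as well, and the enlarged organ could disguise wasting. She should restore free feeding today and check body condition daily. For all genotypes, she should tally paw use in a single 5-minute session each day after 2-4 hours without chow, trying two first. Her draft should say that the shorter tracks may reflect systemic illness. That link is unproven, but a cortical claim needs MEK1 activation confined to the brain.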